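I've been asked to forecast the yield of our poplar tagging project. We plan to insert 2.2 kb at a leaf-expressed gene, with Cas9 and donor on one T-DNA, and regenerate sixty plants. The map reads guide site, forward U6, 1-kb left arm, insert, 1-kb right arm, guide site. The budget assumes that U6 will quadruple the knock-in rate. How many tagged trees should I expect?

That multiplier treats the benefit as a property of the part, wherever it's installed. But a gain obtained in one configuration needn't survive a move, particularly when no one knows what produces it.

The roughly fourfold advantage in Nicotiana benthamiana belongs to U6 at the right end, pointing backward. At the left end, where ours is, it can add nothing. That evidence is thin and isn't from poplar, but I suspect our donor will perform like a promoterless one. Sixty plants could then include no knock-ins, and we might blame the species.

So I won't quote a yield before testing both placements. I'll build reporter versions with no promoter, with our present U6, and with U6 beyond the right arm facing the insert. Each gets an intron-containing, in-frame reporter and the same Cas9 and guides. Two-day leaf assays, run independently three times and scaled to the promoterless donor, should identify the design to regenerate. Even if it reaches 3%, I'll need about 100 plants for a 95% chance of one tagged tree.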